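When a red deer is skinned, nodules of the worm Onchocerca jakutensis cling to the hide, while most of those of O. flexuosa remain over the back muscles. Counting on hides gives too few worms and the wrong species mix. Any collection method that favours one kind can make both errors.

Exercise.

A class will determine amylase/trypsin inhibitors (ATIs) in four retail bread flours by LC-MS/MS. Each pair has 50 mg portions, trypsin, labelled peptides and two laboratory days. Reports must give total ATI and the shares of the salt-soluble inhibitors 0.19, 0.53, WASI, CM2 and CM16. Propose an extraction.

Solution. Extraction corresponds to skinning, the discarded fractions to the carcass, and the inhibitors to the worm species. Uneven recovery would lower the total and exaggerate the shares of those recovered well.

Hot propanol/Tris/DTT with acetone precipitation can do this despite collecting nearly all flour protein. Compared with bicarbonate, it can return less 0.19, 0.53 and WASI, but similar CM2 and CM16. Whether they are physically left behind, like the worms, is unconfirmed.

Extract each portion twice with 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8, 30 minutes, room temperature). Combine and vacuum-dry the supernatants before digestion. As published experience is inconsistent, have several pairs run both workflows on one flour and compare each inhibitor.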